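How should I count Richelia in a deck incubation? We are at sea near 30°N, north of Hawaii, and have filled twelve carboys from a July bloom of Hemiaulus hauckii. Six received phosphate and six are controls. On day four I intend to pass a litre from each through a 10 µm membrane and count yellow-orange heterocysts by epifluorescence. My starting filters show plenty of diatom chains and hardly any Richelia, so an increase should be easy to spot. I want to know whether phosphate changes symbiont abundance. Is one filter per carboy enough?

Best answer: Counting orange trichomes on a membrane is standard, but in these blooms it can miss virtually all the Richelia in H. hauckii. The symbiont may fluoresce only red, like the chloroplasts around it, and optical interference from the membrane conceals it. Your starting population could already be almost fully colonised, and extra filters would repeat the same error.

Do the following for each carboy.

1. Filter a known volume and count the hosts by species. Orange Richelia in Rhizosolenia or H. membranaceus can be counted directly, but they do not validate a zero in H. hauckii.
2. Gently concentrate live chains on mesh and mount them in seawater on glass. Work aboard, because preserved cells may not serve. A tow over the side cannot represent your treatments.
3. Choose cells from many chains and count them while intact. Then press the coverslip to crush them slightly and tease the contents apart. This is the essential step, since only some intact cells show their symbionts.
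4. Use epifluorescence optics that pass red light. Call a host positive if it holds a trichome with a terminal heterocyst, whether red or orange, and note the colour and heterocyst number. Call it negative only once its contents are dispersed. Keep unreadable cells in a separate tally.
5. Divide positives by hosts scored to get prevalence. Heterocysts per litre equals hosts per litre × prevalence × mean heterocysts per positive host.

Compare treatments with carboys as the replicates, and examine variation among chains within each. Your starting filters give host numbers only, so score live cells now and record when you did so.

The evidence comes from field observations in one region, and the reason for the red colour is unknown. Check filters against intact and crushed cells in both treatments, so that you do not mistake a change in visibility for growth. Any effect on nitrogen fixation needs its own measurement.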